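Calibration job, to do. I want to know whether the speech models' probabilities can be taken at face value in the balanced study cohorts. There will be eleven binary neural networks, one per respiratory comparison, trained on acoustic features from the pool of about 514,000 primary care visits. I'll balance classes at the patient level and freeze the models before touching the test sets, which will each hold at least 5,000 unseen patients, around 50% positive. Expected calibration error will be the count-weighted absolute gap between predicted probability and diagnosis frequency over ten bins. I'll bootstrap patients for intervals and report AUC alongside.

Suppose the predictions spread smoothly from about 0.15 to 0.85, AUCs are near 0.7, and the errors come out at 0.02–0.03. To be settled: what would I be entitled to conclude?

A small calibration error can be uninformative if a model always predicts the base rate. Here, predictions spanning 0.15–0.85 and AUCs near 0.7 exclude that explanation.

Sampling noise also contributes, because absolute gaps cannot average to zero. With 5,000 patients across about eight occupied bins, a perfectly calibrated model would show an error of roughly 0.015. Values of 0.02–0.03 are only modestly above that floor, and the bias tends to overstate miscalibration. Opposing errors could cancel within bins, but hiding a large discrepancy would require sharp oscillations over intervals of 0.1, which is unlikely with smooth predictions.

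Balancing fixes prevalence near 50%, so the probabilities would need adjustment for clinics with different prevalence. That does not affect the stated question, which concerns the balanced cohorts themselves.

The justified conclusion is that the models are well calibrated in these cohorts, with probabilities matching recorded diagnosis frequencies to within about two to three percentage points on average. Among patients scored near 0.7, about 70% should have the diagnosis. The probabilities can therefore be taken at face value there, with reliability plots showing the precision in the sparser tails. Discrimination remains modest, and calibration within individual sites or in new populations is not established.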